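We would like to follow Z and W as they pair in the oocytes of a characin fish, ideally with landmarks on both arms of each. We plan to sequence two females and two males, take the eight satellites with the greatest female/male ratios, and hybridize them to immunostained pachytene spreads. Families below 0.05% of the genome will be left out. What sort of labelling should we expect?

You want a map, but your selection rule sees only sums. Very different layouts can add up to the same sum, and when one term is much larger than the others, its fluctuations can decide the ranking.

The large term here is often a family's autosomal content. Imagine 20 megabases on the autosomes, 0.2 on Z and 1.2 on W. Females have 21.4 and males 20.4, so a sixfold difference between your two chromosomes scores 1.05. A family with equal blocks near the Z centromere and the W tip scores 1, although it would be very useful for following pairing. Meanwhile, one female's oversized autosomal array could head your list.

So expect a panel tilted toward W, possibly with bright signals on unrelated bivalents, and with Z landmarks left to luck. Nobody can give you reliable proportions.

To recover the probes that the ratio misses, set aside about four places regardless of sex bias. Begin with sex-chromosome satellites from related fish and families sharing a supercluster with ribosomal DNA, then add very abundant and moderately abundant tandem repeats. For the biased places, accept ratios below 0.75 as well as those of 2 or more, working down by abundance. Waive your 0.05% cutoff for families with strong female bias or no male reads, which on limited evidence can provide W-exclusive probes. Before using oocytes, map the panel on metaphases from several fish of each sex, and orient the Z and W arms by two-color FISH.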